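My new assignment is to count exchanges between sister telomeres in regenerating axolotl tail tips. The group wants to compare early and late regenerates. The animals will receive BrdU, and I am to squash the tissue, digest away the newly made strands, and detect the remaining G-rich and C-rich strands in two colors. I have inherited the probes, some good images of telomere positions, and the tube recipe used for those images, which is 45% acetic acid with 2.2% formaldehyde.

Those images only required accessible telomeres. My experiment requires that a strand be accessible solely because its BrdU-containing partner was destroyed. A few minutes in 45% acid can give hybridization with no BrdU at all, most likely by creating breaks from which exonuclease III attacks either strand. The stray signal could look like an exchange or obscure a real one.

So my main decision is to fix in **13% acetic acid/4% formaldehyde**, made from 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid. Solutions get 1 mM EDTA, apart from the enzyme reaction and its preceding rinse.

1. I will label for a single S phase, working out the timing for this tissue, and leave some animals unlabeled.
2. Small pieces will swell in 0.5% sodium citrate for 5–10 minutes and then fix for 4–5 minutes.
3. I will squash them, freeze the slides in liquid nitrogen, remove the coverslips, dehydrate in ethanol and dry.
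4. After rehydration come RNase A for 15 minutes at 37°C, a postfix in 4% formaldehyde/PBS, and another dehydration and drying.
5. Nicking takes 15 minutes in 0.5 µg/mL Hoechst 33258, followed by 5,400 J/m² of 365 nm light.
6. Digestion takes 15 minutes at 37°C in 3 U/µL exonuclease III.
7. Washed slides spend 10 minutes in room-temperature 50% formamide/2× SSC before cold ethanol dehydration.
8. Only the probes get denatured. Once chilled, they hybridize for 16 hours at 37°C.

These conditions rest on experience with rDNA in fly testes, so I must validate them in axolotl. The unlabeled tissue goes through everything and should show essentially nothing. If it shows telomeres, I will suspect the fixative first and step the acid down, looking for a blank control with usable spreads. I also want the two probes on opposite sisters at unexchanged ends before I compare regenerates.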